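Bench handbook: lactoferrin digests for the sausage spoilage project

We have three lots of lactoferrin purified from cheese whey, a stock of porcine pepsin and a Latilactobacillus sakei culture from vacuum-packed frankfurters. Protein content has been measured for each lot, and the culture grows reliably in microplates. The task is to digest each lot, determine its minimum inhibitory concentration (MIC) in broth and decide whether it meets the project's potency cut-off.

1. Incubate 5% (w/v) lactoferrin for four hours at pH 3.0 and 37 °C, with 30 mg of pepsin per gram of protein. Fixed conditions keep the lots comparable. Take half for step 3.

2. Stop the remainder without heat, stirring in 1 M NaOH a little at a time until the reading stays at pH 8.0. This step matters most. Both alkali and heat inactivate pepsin, but heat can leave only about a twentieth of the antibacterial potency. Lactoferricin's heat tolerance is no assurance, since our digests may hold little of that peptide and depend on bigger fragments or peptide combinations. For trypsin or chymotrypsin, use a suitable inhibitor, as both work at pH 8.

3. Immediately heat the reserved half at 80 °C for 15 minutes, then cool it and bring it to the same pH and salt content. Evidence for the loss is limited and its mechanism is unknown, so we check it ourselves. Replicating heated samples alone would reveal nothing.

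4. Freeze-dry both halves and screen them unfractionated, because ultrafiltration can cost most or all of the activity.

5. Run SDS-PAGE, since leftover lactoferrin inhibits bacteria and could be mistaken for active fragments.

6. Determine MICs as starting protein, so added salt does not count toward the dose. Apply one endpoint throughout, such as at least 50% growth inhibition. Include a salt-matched enzyme blank to detect reagent effects, and undigested lactoferrin, which may perform as well or better.

7. Calculate heated MIC divided by unheated MIC for independent digests. Consistent values of four or more point to heat damage, whereas a single doubling is ordinary noise. Never reject a lot on heated material alone or rescale its MIC by an assumed factor.

8. Verify promising lots against each target organism and in frankfurters, with any subsequent cooking, because broth activity against one strain may not carry over.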